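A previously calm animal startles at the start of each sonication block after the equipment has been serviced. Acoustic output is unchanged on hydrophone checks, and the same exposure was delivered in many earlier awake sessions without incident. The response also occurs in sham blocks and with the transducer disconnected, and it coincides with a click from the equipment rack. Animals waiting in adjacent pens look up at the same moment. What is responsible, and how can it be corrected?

The animal is almost certainly startling at the click from the rack. The response persists without ultrasound, and the neighbouring animals react at the same moment, which points to airborne sound. The likeliest source is a relay or contactor that switches at block onset and was replaced, remounted or reconfigured during servicing. A loose panel or missing damping could also have made an existing click louder.

To find it, run sham blocks with the animals out of the room and the amplifier connected to a suitable dummy load. Trigger each instrument separately while listening or recording, and ask the service engineer what changed. Then work through these fixes:

- Correct the source first. Have the engineer restore the previous setting, tighten panels, replace damping or fit a quieter approved part.
- If the click comes from enabling an output, enable it well before the session and gate the drive signal electronically, provided the manufacturer permits this. Check that there is no output between blocks, and leave safety interlocks intact.
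- If the click is unavoidable, move the rack outside the room or into a ventilated acoustic enclosure. Repeat the hydrophone check if you change cable lengths.
- As a fallback, play moderate, steady background noise in both active and sham sessions, although sharp clicks are hard to mask completely.

Confirm the fix by recording at the animal's head position. Many species hear well above our range, so use a microphone that covers those frequencies if the animals still react when you hear nothing.

The animal may now anticipate the noise, so give it a few short, rewarded sham sessions and resume once it stays calm at block onset and its neighbours no longer look up. If wariness persists, reintroduce the setup in stages over several days.

Flag all sessions since the service, including those of animals waiting nearby, because startle can affect behavioural and physiological measures in both sham and active blocks.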